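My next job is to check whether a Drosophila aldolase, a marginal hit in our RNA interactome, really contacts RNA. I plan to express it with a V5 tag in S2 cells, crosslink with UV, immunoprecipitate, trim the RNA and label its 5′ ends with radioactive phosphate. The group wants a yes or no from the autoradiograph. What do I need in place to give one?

The film reports labeled RNA, and that need not track the amount of protein. My main band could be blank while a scarce, slower form carries the signal. Fission yeast Cyp4 does this, though unquantified gels of one protein can't tell me how likely it is here. Looking only at the expected size could cost us a real hit.

So I need an anti-V5 blot of the radioactive membrane itself, with untagged and unirradiated lanes. Every V5 band gets its own verdict: is there label at or just above it that both controls lack? Label with no V5 counterpart sends me to a denaturing purification to test for a passenger protein.

Fragments made in the extract can carry label too, so any extra band, especially a faster one, needs a comparison of direct denaturing lysis with a lysate time course. If it builds up, it's probably a handling artifact, though aldolase stays a candidate.

I won't call a blank main band inactive, since its RNA might just label poorly. I'll report a candidate binding subpopulation if a V5-positive form labels only after UV and is present on direct lysis.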